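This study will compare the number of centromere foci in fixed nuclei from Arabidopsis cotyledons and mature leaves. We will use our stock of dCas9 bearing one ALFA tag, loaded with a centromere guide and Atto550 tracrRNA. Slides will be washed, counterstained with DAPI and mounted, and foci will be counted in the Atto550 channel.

The existing protein is suitable. Tag number would matter if we detected it with anti-ALFA minibody and secondary antibody, where six tags per terminus give roughly double the relative signal of three per terminus. Our signal comes entirely from the dye on the tracrRNA, and no reagent is applied to bind the tags, so adding more could supply no antibody signal. We will perform standard CRISPR-FISH with the stock dCas9, include a no-guide control, and count foci in both tissues using the same exposure and threshold.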